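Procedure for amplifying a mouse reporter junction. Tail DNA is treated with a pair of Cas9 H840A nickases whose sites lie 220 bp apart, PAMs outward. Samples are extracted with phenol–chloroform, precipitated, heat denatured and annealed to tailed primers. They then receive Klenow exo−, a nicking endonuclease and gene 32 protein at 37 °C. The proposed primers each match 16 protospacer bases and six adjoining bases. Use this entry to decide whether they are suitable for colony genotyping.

1. Establish what will be on the template when polymerase is added. In reactions that retain Cas9, it apparently blocks extension at the far protospacer. The second primer can then grip the first strand only with its inward 3′ overhang, which needs a Tm above 50 °C unaided. These samples have been through phenol–chloroform, which strips off Cas9, so that requirement does not apply.
2. Score all 22 target-matching bases together with the normal nearest-neighbor calculation. First-round strands can run through the far protospacer, so all 22 have partners. Leave out the 5′ tail because it does not match the genome.
3. Confirm that both values are similar and comfortably above the incubation temperature, since gene 32 protein reduces duplex stability.
4. Screen for hairpins, primer dimers and other genomic matches, which divert reagents from the junction. If the pair passes, keep it as drawn. Having only six bases outside the protospacer is no reason to reject it.
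5. Run known carrier, wild-type and water controls, so that failed reactions and background can be told apart from genotypes.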